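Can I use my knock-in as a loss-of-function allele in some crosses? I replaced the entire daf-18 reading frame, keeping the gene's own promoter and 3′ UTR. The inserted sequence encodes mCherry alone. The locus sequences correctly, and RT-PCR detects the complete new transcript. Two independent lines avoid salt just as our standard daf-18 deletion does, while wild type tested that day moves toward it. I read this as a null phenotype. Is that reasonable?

Yes, that is the right reading. You removed the whole DAF-18 coding sequence, and the animals behave accordingly.

Deletion-like behavior in such a knock-in becomes misleading when the insert is supposed to take over the missing gene's job. Human PTEN, for example, can fail between those same regulatory sequences despite being able to substitute in another single-copy design. In that case, you would revisit expression before declaring the protein incapable.

Your insert encodes only mCherry, which has no DAF-18 activity at any expression level. There is no hidden rescue for a different 3′ UTR or construct layout to uncover, so keep the allele as built.

Outcross it as you normally would, follow it by junction PCR, and confirm that homozygotes lack the worm reading frame. When you assay the resulting strains, include wild type and each single mutant on the same day, and count plates as your replicates. Describe the allele as a complete coding deletion with an mCherry insertion.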